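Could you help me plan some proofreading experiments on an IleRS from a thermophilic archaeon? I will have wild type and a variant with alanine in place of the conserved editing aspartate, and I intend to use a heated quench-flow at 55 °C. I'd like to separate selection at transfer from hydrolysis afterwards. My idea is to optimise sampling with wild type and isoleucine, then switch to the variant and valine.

That switch changes enzyme and substrate together, so you need the variant with isoleucine in between. The substitution makes steady-state isoleucine charging three to four times slower in yeast cytosolic IleRS and in a eukaryote-like bacterial IleRS. The bacterial variant also transfers isoleucine more slowly, whereas the E. coli variant is reported to transfer normally. Your enzyme could go either way.

1. Prepare one batch of labelled tRNA for all runs, so that batch differences cannot pass for enzyme differences.

2. Preform the adenylate. A starting recipe is 20–30 μM enzyme, 8 mM ATP, 0.008 units/μl inorganic pyrophosphatase and 5 mM isoleucine for 5 min at 30 °C. A thermophile may need a warmer incubation. Check that adenylate forms and that charged tRNA survives your sampling window at 55 °C.

3. Run wild type and variant side by side against limiting tRNA. Fit each curve to charged fraction = A(1 − exp(−kt)), where A is the plateau and k is the apparent transfer rate constant.

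4. Double the variant concentration, and keep raising it if k rises. This shows whether you have reached saturation.

5. If the proteins agree, keep your schedule. Should steady-state charging be lower nonetheless, titrate active sites before interpreting it, since the preparation could contain less active enzyme.

6. If the variant remains slower, sample for longer. Try multiplying each time by k(wild type)/k(variant), and confirm that the curve levels off.

7. Repeat with the variant, substituting 16 mM valine for isoleucine.

8. Divide the variant's isoleucine rate constant by its valine rate constant. A value near one means little selection at transfer in the variant, from which you can infer, though not directly establish, how wild type behaves.

Give your first session to the two isoleucine curves, and set the valine schedule from the variant's.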